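"No new histones arrived." That is the tempting mistake when their identifying acetyl mark fails to rise at a repaired DNA break in yeast. Histones do arrive, but sirtuin enzymes probably erase the mark almost at once. Inhibit those enzymes and a brief rise appears. In general, a pool's size cannot tell you how much is flowing through it.

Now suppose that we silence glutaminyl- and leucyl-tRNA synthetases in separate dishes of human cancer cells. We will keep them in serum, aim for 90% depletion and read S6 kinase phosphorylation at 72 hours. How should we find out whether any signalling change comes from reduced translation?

We want a rate, and the handiest material is a single endpoint lysate. But a lysate contains pools, each shaped by days of supply and disposal. You might blot for short-lived REDD1, expecting it to vanish if translation slows. REDD1 would then be our acetyl mark, with synthesis supplying it and proteolysis erasing it. Adding phospho-eIF2α checks only one way of slowing translation.

In yeast, the flat signal conceals activity. Here it can conceal a shortfall: both markers can hold steady with synthesis down about 70%, leading you to dismiss translation wrongly. Since the reason is unknown, we have no particular eraser to inhibit.

Instead, measure incorporation for each synthetase. At 72 hours, give [³⁵S]methionine/cysteine for two hours and count acid-precipitable label per cell. Subtract a cycloheximide background and divide by the similarly corrected non-targeting value. Where synthesis falls, bracket that loss with cycloheximide doses maintained for the whole 72 hours, refreshed daily. Then ask whether phosphorylated over total S6 kinase moves as it does after knockdown.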